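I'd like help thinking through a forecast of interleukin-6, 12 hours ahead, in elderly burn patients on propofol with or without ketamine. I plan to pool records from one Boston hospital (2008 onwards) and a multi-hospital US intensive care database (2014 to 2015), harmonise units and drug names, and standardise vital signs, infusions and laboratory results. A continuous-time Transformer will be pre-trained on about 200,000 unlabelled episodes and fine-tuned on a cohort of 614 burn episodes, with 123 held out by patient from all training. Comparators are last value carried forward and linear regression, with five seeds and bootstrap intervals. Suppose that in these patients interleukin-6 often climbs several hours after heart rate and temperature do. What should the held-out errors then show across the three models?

The Transformer should have the lowest error, with linear regression next and last value carried forward worst, especially before rises. Carrying forward cannot anticipate a climb, regression can partly use the vital signs, and the Transformer can also learn variable delays.

Could it be exploiting local recording habits instead? That might reduce accuracy in other hospitals or years, but your held-out patients share the training sources, and the lead from heart rate and temperature is physiological information available to both fitted models.

The expected ranking therefore stands for this test. With 123 episodes, the gain over carrying forward should be clearer than that over regression, whose paired bootstrap interval may include zero.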